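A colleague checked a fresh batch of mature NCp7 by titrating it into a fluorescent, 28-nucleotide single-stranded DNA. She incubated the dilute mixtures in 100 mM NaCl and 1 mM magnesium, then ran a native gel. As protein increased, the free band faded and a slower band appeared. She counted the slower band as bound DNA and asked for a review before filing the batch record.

Counting only retarded material is the standard reading, and it can miss complexes that outrun free DNA. That happens with dilute, long single-stranded circles in magnesium, where near-saturating NCp7 pulls a loose coil into a small particle. Her probe, however, is 28 nucleotides long, so it has no large coil to collapse. Added mass and neutralized charge should slow it, and her reading is right. She should subtract background, divide the shifted signal by the sum of shifted and free signals in each lane, and file the record as planned.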